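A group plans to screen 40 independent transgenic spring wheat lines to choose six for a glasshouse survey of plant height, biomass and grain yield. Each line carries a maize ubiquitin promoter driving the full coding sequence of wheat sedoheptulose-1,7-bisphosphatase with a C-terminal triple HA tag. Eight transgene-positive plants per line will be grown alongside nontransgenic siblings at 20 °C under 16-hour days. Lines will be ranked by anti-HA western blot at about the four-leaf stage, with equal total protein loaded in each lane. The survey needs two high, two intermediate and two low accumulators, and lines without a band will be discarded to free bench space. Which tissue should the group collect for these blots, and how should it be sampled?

Leaf blade is the natural candidate, because sedoheptulose-1,7-bisphosphatase works in the chloroplast stroma. Since a blank lane will eliminate a line, it is worth asking whether leaf could give a false negative or a misleading rank.

The maize ubiquitin promoter is active in young wheat leaves and needs no induction at 20 °C. Chloroplast import removes an N-terminal transit peptide, so the C-terminal tag should remain. Native enzyme won't react with anti-HA, and the nontransgenic siblings will reveal background bands. None of this argues against leaf.

Position and age matter more. A growing wheat leaf runs from immature plastids at its base to mature chloroplasts towards its tip, and equal protein loading won't correct for that. At the four-leaf stage the fourth leaf may still be expanding, whereas the middle of a fully expanded blade offers comparable tissue across lines.

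Could segregation distort a pooled sample? Assume a single locus, with one third of positive plants homozygous and expression proportional to dosage. Mean dosage is 1 + 1/3 = 1.33 copies, and the standard error for eight plants is √[(1/3 × 2/3)/8] = 0.17, or 0.17/1.33 ≈ 13%. That could swap neighbouring lines but would rarely confuse classes differing severalfold. The true spread is unknown, but a single plant could differ twofold from its sibling through dosage alone, so pooling is preferable either way.

Collect the youngest fully expanded leaf on the main shoot, with its ligule visible, which will usually be leaf three. Use the same leaf number throughout, and cut a 3 cm segment from the middle of the blade within a fixed two-hour window in the light period. Pool equal amounts from the eight plants of each line, freeze immediately in liquid nitrogen and store at −80 °C, treating the siblings identically. Grind frozen and extract in SDS buffer. The plants can keep growing.

I am fairly confident this will separate high, intermediate and low accumulators, although the order of close lines may change by maturity. Because 40 lines will span several gels, run a dilution series of one common positive extract on each, so that signals are comparable and within the linear range.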